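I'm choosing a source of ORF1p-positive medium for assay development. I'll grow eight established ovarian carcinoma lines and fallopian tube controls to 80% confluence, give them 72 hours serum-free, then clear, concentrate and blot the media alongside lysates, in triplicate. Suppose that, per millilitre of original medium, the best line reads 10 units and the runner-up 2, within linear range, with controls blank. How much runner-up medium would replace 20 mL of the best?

Let's put the amounts on the board. Twenty millilitres at 10 units per millilitre gives 200 units, and at 2 units per millilitre we need 100 mL to match that. Both readings are in the linear range and already refer to the original medium, so there is no further correction for concentration factor or cell number.

Now suppose we made the swap and it failed, despite blank controls and tidy triplicates. What could we have missed? One possibility is that these lines acquired ORF1p expression or release during years in culture, which fallopian tube controls would not reveal. That would matter if we were inferring how much patients' tumours release. Here we only need a supply of the protein, and we have measured it in the very lines we will use. Their history does not alter the ratio. Output would have to drift between this test and production, and a large shift over a few passages under the same conditions is unlikely.

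Working back another step, we reach concentration and blotting. The blot measures recovered, denatured ORF1p, so it cannot tell us whether the lines release different proportions of free and vesicle-enclosed protein, and five times the volume also brings more background protein. Those could matter if our eventual assay were very sensitive to accessibility or matrix. But both media are serum-free and processed identically, and nothing given suggests a difference in recovery or form large enough to upset a fivefold comparison. We would simply keep the larger volume within the concentrator's capacity.

So we should use about 100 mL of runner-up medium, collected under the same conditions, to replace 20 mL of the best. That supplies the same 200 units, and if we also need the same concentration, we reduce it about fivefold to 20 mL.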